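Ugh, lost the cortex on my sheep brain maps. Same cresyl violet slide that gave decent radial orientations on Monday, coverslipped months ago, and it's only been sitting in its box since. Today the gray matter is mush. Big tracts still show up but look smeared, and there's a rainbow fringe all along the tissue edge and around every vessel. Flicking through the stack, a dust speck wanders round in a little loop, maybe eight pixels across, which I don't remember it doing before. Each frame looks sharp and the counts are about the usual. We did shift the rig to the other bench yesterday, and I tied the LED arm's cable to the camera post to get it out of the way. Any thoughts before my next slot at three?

My bet is the cable you tied to the camera post. As the LED arm turns, it tugs the camera, so each frame is sharp but slightly displaced. An eight pixel loop swamps the weak cortical signal, smears the tracts, and turns edges into false orientations, giving those rainbow fringes. Your slide should be fine.

Here's what I'd do, in order:

1. Before three, track the speck and two or three tissue landmarks through today's stack. If they all loop together, the image is moving. A speck moving alone could just be a shadow from dust outside the focal plane.
2. Register that stack using translation only, with subpixel precision, and rerun the map. Use vessels or the tissue outline as landmarks, because the changing brightness of the tracts can fool automatic alignment. If the fringes shrink and the cortex returns, you have your diagnosis and may have rescued the data.
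3. At the rig, take the cable off the post and secure it to the bench, with enough slack for a full turn. Check that the post, camera, lens and slide holder are tight after the move.
4. Watch a small vessel at high zoom through one rotation. You want movement well under a pixel.
5. If it still wanders, look for the arm or cable brushing the slide holder, or the base rocking on the new bench as the arm's weight goes round. Shim or clamp the base, and counterweight the arm if needed.
6. Once it's steady, refocus, check that the illumination is centered, and take fresh diffuser images. Then rescan with Monday's settings and compare the same patch of cortex.

If you can't get rid of the movement during your slot, acquire anyway and register afterwards. A few fine ink dots beside the tissue will give you easy alignment marks, and a quick check whenever the rig moves again.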